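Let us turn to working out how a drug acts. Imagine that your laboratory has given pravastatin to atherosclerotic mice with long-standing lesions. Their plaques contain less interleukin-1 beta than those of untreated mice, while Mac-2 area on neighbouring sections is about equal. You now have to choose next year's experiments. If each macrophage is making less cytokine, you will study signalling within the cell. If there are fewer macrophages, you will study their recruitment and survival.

Most people would divide the cytokine signal by Mac-2 area and choose signalling, but that denominator responds to the drug in its own right. Mac-2 is galectin-3, found on just part of the macrophage population. That part contracts as disease progresses and expands under statins or when dietary cholesterol is withdrawn. Your treated plaques might hold half as many macrophages, each twice as likely to stain. You could spend a year explaining a change per cell that never happened.

So rebuild the denominator with CD68. Take three to five sections from every mouse, label CD68, galectin-3 and nuclei, and count the plaque from edge to edge. Check actin overlap too, because smooth muscle cells can turn on CD68.

Next, work out what fraction of each animal's CD68-positive cells also carry galectin-3. Call it f, and report it as phenotype. Your treated-to-untreated Mac-2 ratio, times f(untreated)/f(treated), should roughly agree with the CD68 comparison.

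Now choose. If cytokine and CD68 fell in step, pursue cell numbers. If cytokine fell further, signalling deserves attention as well.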